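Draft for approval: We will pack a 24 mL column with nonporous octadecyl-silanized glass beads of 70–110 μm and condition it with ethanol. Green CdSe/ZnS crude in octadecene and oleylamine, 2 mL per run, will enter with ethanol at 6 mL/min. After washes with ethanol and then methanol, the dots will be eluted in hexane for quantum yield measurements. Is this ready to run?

Comments: The more powerful of the two extracting solvents arrives before the product has been secured. In any process that holds its product in a stationary liquid film, an extractant able to dissolve that film competes with capture. What cleans well at the end can cause losses at the start.

In this draft, octadecene has to coat the beads and keep the dots there. Ethanol mixes with oil and ligands more readily than methanol does, so less coating forms, and the dots it precipitates have no adhesion of their own. Some will be in the waste before washing begins. Capture needs methanol, under which the oil remains a second phase, so revise as follows.

1. Shake crude with beads and methanol, and confirm under UV that the beads become coated.
2. Measure VE, the volume that elutes 99.5% of a dye pulse's integrated signal.
3. Condition and load with methanol, keeping fluorescence within three quarters of the bed.
4. Wash with about 2 VE of methanol.
5. Only now apply about 0.5 VE of ethanol, stopping early if dots escape, and elute with hexane.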